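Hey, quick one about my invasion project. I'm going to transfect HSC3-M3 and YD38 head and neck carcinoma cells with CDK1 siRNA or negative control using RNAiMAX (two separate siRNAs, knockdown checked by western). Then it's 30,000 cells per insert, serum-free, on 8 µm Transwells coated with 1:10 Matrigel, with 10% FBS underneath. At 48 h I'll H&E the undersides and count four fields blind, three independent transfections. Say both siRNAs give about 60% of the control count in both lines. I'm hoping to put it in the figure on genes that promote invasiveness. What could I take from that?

Your underside count depends on how many live cells there are as well as how readily each invades. CDK1 is essential for mitosis, so a good knockdown should cause G2/M arrest and possibly some death. To get 60%, controls only need to outnumber knockdown cells by about 1.7-fold, which is less than one extra doubling in 48 hours. Serum-free medium on top won't prevent that, because serum diffuses through and cells that have crossed sit in 10% FBS. Arrested cells also enlarge, which could slow passage through 8 µm pores, though that is probably secondary.

Two siRNAs and two lines make an off-target effect unlikely, but all would share the growth defect.

You could say that CDK1 knockdown reduces the number of cells recovered underneath, but reduced proliferation could explain the whole drop, so I wouldn't put it in the invasiveness figure yet. Plate the same transfected cells in parallel under matching serum conditions and count live cells at 48 hours, avoiding metabolic assays that enlarged cells can skew. Then repeat invasion over a shorter window, or with division blocked in both arms using a tolerated dose of mitomycin C. A deficit that persists with equal viable numbers would support a role in invasion.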